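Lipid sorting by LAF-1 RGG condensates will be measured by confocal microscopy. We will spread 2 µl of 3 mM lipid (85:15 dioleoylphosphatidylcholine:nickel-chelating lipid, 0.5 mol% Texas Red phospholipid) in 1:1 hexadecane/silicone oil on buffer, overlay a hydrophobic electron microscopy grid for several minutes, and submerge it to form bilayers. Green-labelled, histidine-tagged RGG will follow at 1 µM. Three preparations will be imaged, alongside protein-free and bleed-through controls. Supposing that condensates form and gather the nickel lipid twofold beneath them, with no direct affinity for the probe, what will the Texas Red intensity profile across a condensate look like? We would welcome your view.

Gathering nickel lipid leaves less room for everything else. If it rises from 15 to 30 mol% in a leaflet, the remaining lipids fall from 85 to 70%. A probe that follows the phosphatidylcholine therefore drops to 70/85, or about 0.82 of its surrounding density, assuming similar lipid areas. With only one leaflet affected, the bilayer average is about 0.91.

Retained hexadecane could alter this, since bilayers made this way can hold some oil. To erase the dip, however, oil would have to collect specifically under condensates and attract 10 to 20% more probe. The probe is a charged phospholipid anchored at the water interface, and a thin oil layer between leaflets adds almost no interfacial area. Oil lenses and the thick rim should be recognisable in protein-free membranes and can be excluded. Nickel can also quench nearby Texas Red, so doubling it could add appreciable dimming, which would deepen the dip without reversing it.

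The profile should show a fairly flat-bottomed dip coinciding with the green condensate, with edges blurred by optical resolution. Displacement alone predicts roughly 10% dimming for a condensate on one face and roughly 20% where condensates overlap on both. Quenching or headgroup crowding may make it deeper, so depth alone is not an exact measure of lipid sorting.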